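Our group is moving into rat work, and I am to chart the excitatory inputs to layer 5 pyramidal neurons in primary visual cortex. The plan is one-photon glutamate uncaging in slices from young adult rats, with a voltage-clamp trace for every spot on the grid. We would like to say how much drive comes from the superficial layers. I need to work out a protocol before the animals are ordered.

In young adult mouse somatosensory slices, at room temperature with NMDA receptors blocked, uncaging recruits parvalbumin (PV) inhibition. Standard maps there lose about a third of the upper-layer input found with PV cells silenced. That is not established for rat visual cortex, so I will build silencing in and test whether it matters.

I need PV-Cre rats, injected with Cre-dependent eNpHR3.0 virus 2–4 weeks before recording, and expression that covers my grid. Labeling will probably be partial. Full-field 593 nm light will run from 7 ms ahead of each flash to 60 ms past it, set to abolish evoked spikes in labeled cells. I will avoid bath GABA-A antagonists because of the risk of epileptiform activity.

Before trusting any comparison, I must see that the light cuts fast inhibitory currents by at least half and does nothing in opsin-negative slices.

Then I will map each neuron with light and dark trials interleaved. My starting settings are 50 µM D-AP5, holding near chloride reversal, and summing excitatory currents that begin 3–25 ms after the flash, corrected for spontaneous events. Their rate should return to baseline within about 10 ms if input is mostly monosynaptic. I will also count spikes in cell-attached recordings from several presynaptic excitatory cells, flashing on and around their somata at mapping power, again alternating light and dark.

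If spike counts rise, inhibition is suppressing presynaptic firing, though I could have a clamp problem too. If only the currents rise, I will suspect my clamp and improve it. Neither outcome proves that the silenced map better reflects the wiring, since extra spikes or a larger excited area can also add signal.

With either of those outcomes, I will keep silencing and report both maps by layer. If neither measure rises beyond the scatter between repeated trials, I will use standard maps.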